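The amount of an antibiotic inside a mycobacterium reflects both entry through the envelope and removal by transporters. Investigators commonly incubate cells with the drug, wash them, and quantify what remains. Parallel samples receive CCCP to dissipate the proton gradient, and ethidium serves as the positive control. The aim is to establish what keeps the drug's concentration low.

Unchanged drug accumulation cannot establish ATP-driven export, even when ethidium responds. CCCP can overlook a pump from a proton-driven family, though documentation is sparse. Instead, deplete candidates from several families and fix half of each culture in 4% paraformaldehyde for one hour. Properly fixed cells retain gross envelope defects but cannot pump. Compute R = depleted accumulation / undepleted accumulation for each half. Efflux is suggested when only live R exceeds one, and altered permeability when both do. Then complement with active and inactive protein at matched expression. Reversal by active protein alone supports efflux without proving direct transport.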